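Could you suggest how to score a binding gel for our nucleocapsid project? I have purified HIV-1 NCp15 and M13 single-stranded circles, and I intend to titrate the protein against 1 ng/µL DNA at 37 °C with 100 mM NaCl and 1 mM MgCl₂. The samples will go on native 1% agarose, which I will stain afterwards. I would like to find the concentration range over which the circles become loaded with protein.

Score the slowing of the DNA band, as in an ordinary mobility shift assay.

Long, dilute single-stranded circles in magnesium do need a different reading with mature NCp7, or with low ratios of NCp9. Those proteins compact the coil and send it ahead of free DNA. Your protein is the precursor NCp15, which coats the strand and adds mass without enough compaction to offset it.

1. Prepare a series from no protein to a saturating amount, holding the DNA and buffer constant.
2. Incubate all the tubes for the same time, including the one without protein.
3. Run them side by side, stain, and mark the position of the free circles.
4. Measure how far the band in each lane lags behind that position. Note any material in the wells separately.
5. Plot the lag against NCp15 concentration, extending the series if it has not levelled off.

Report the interval from the first detectable retardation to the plateau as the loading range under your conditions.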